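A metabolite's peak can shrink in extracts of drug-treated cells even though that molecule reproduces the drug's action. It is possibly being secreted, into so much medium that the software overlooks it there. Analysts who shortlist only growing peaks throw it away.

Plant biologists meet something similar when they send a tagged protein into the organelles called peroxisomes. Its RNA cargo piles up inside, yet the protein is hardly detectable, possibly because it is broken down or expelled after arriving. In each case, little is found in a compartment although plenty may have passed through it.

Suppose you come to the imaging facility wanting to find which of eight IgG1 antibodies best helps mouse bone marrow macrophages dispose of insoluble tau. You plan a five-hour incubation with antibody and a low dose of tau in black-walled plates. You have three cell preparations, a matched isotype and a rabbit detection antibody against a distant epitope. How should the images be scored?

Any score from these images describes what remains after hours of entry and loss, and quicker loss makes a busy cell look idle. Cellular tau is the counterpart of the shrinking peak or the faint protein, so rewarding brightness might select antibodies that leave tau undigested. You also have no durable cargo recording delivery, and will need separate evidence of it.

In primary microglia, Fc-competent anti-tau IgG1 can lower staining to around 0.3–0.7 of control, whereas preventing Fcγ receptor binding about doubles it, probably by slowing clearance. Your macrophages may behave similarly, but we recommend a pilot to find out.

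Measure tau spot area per viable cell and divide by the isotype value. Repeat with anti-CD16/CD32, added 1.5 hours ahead at up to about 3 µg/ml. Check delivery using pHrodo-labelled antibody, which brightens in acidic compartments, including wells without tau, and measure tau loss from the medium. If delivery is evident, staining falls and blockade restores it, score each antibody as one minus its ratio to isotype, across doses and all three preparations.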